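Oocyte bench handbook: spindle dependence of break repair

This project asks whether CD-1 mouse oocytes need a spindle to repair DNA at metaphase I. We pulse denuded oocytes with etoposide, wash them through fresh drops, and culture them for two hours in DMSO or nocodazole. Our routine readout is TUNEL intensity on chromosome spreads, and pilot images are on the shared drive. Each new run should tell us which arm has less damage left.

Never rank these arms by TUNEL alone. Recovery in nocodazole can give the dimmer signal while leaving substantial damage, making the impaired arm look best.

1. Collect undamaged, freshly damaged and recovered oocytes in both DMSO and nocodazole. Set aside part of all six groups for comets before fixing, because spread oocytes cannot be reused.

2. Score structure before looking at intensity. Record the fractions of cruciform bivalents and of normal SMC3 and SMC4 axes, and distrust TUNEL comparisons between groups that differ. Disorganised chromosomes probably keep the labelling enzyme from the breaks, though this mechanism is inferred.

3. Base assay validation on the group damaged and then recovered in nocodazole. Disorganisation needs both damage and spindle loss, so normal drug-only spreads and bright freshly damaged spreads give false reassurance.

4. Run alkaline comets on every group, because lysis removes the dependence on enzyme access. Add neutral comets for statements about double-strand breaks, as alkaline tails include single-strand lesions.

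5. Calculate the fraction remaining, (recovered − undamaged)/(freshly damaged − undamaged), for each arm, assay and replicate. This allows for different starting signals. Do not try to adjust the TUNEL values, since no correction factor is established.

6. Accept better repair only when the comets agree. Record dim TUNEL with persistent tails and disorganised bivalents as undetected damage.

7. Measure the chromosome-to-pole ratio of phosphorylated MDC1 in intact oocytes. Microtubules bring the repair-promoting CIP2A–MDC1–TOPBP1 complex from the poles to chromosomes, so a blunted rise after damage argues against faster repair. Include taxol as a contrast, because stabilised microtubules reduce structural disruption during recovery.

8. For the pilot and other TUNEL-only runs, inspect the saved spreads for disorganisation. Report a lower nocodazole signal as probable reduced labelling, because those runs cannot establish either better or worse repair.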